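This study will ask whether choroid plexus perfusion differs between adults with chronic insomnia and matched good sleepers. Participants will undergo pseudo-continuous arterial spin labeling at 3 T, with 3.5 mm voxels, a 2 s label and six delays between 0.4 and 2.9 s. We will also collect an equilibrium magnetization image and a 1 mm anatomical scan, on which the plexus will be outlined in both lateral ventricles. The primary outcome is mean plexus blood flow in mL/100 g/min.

The primary model will include cerebrospinal fluid (CSF) alongside gray matter (GM) and white matter (WM). Labeled water crosses into ventricular fluid and decays slowly there. Conventional two-tissue correction attributes it to the plexus, raising that signal by around 30%, against around 10% for cortex. Unequal ventricle sizes could then resemble an insomnia effect.

We will transform the tissue fractions into perfusion space and confirm that the plexus is classed as GM. A voxelwise Buxton fit will include the arterial term 2·α·M0b·aBV·exp(−ATT/T1b), lasting one label duration from arrival time ATT. Here α is labeling efficiency, aBV is arterial blood volume, and M0b and T1b are blood's equilibrium magnetization and T1.

After subtracting that term, we will regress each delay's difference signal on the three fractions, without an intercept, in 5×5 kernels covering plexus and adjacent fluid. Kinetic fitting of the GM coefficients will yield flow. The CSF coefficient remains contaminated by arteries and will not serve as an exchange outcome.

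Because better accuracy is unconfirmed in people, we will also fit without CSF and plot relative differences by delay and 10% GM bins, excluding voxels above 30% WM.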